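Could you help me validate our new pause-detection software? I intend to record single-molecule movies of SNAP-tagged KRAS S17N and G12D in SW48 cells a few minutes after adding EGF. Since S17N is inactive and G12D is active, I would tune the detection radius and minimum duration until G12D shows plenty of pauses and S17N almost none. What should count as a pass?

That target could make you reject a correct detector. After EGF in SW48 cells, S17N spends more time paused than wild-type or oncogenic KRAS, so tuning its pauses away could erase real events. Reports from different groups conflict, so measure the order in your cells without making either order a requirement.

First, simulate movies with known pauses, matching your frame rate, noise and particle density, and include pause-free diffusion. Tune on these, then freeze the settings.

Next, add wild-type KRAS to your experiment. At matched expression, record about 20 cells per construct after 1 hour without serum, both before and 3.5 minutes after 10 nM EGF. Divide paused time by total tracked time for each cell.

If S17N lies clearly above starved, unstimulated wild-type, take the latter as your low-pausing example, and check activity separately by KRAS-GTP pull-down.

Pass the software if it recovers the known pauses in fresh simulations within error limits you set beforehand, and remove the requirement that S17N score lowest.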